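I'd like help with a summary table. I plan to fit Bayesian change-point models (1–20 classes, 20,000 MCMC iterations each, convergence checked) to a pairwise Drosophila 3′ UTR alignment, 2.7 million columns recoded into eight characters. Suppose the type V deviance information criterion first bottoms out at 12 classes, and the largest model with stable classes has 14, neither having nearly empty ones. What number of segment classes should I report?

My first question is whether such a long sequence could produce a dozen classes from noise. With 12 to 14 classes, each averages roughly 200,000 columns. A character frequency estimated from that many has a sampling error of about 0.1 percentage points, or several times that allowing for uncertain boundaries and assignments. Classes differing by a few points are therefore readily resolved.

An extra class adds roughly eight or nine parameters. Fitting pure noise would improve the deviance by something on the order of ten, an amount that does not grow in proportion to sequence length and that the complexity penalty is meant to offset. A real difference accumulates evidence across all the columns involved. I would also expect spurious classes to empty out, duplicate one another or wander during sampling. Stable, populated classes argue against that, so random variation is an unlikely source of this many. Length could make modest real differences detectable, which means I would describe these as statistical classes without assigning each a biological function.

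Next I ask whether the search ran out of room or time. Both answers lie well below the ceiling of 20, and convergence was checked. The criterion does have Monte Carlo noise, which could move a shallow minimum by a class or two. That is about the size of the disagreement here, and it is unsurprising that a penalised criterion stops slightly earlier than a rule seeking the largest stable model.

I would report 12–14 segment classes, with the table showing 12 by type V DIC and 14 by class stability, and a note that neither model has nearly empty classes. If only one number fits, I would give 12 as the parsimonious estimate and put 14 in a footnote.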